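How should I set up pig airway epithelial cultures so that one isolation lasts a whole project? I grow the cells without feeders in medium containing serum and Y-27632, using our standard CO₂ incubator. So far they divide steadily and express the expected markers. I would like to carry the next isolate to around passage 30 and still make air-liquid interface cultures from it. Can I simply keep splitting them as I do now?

Expand the next isolate at 2% O₂ from the first day, then differentiate at ambient oxygen with Y-27632 still in the medium. Cells carried that far in a standard incubator keep their growth rate and markers, yet almost always detach within roughly two weeks of airlift. Lowering oxygen at that stage will not save them, and neither will the inhibitor. The evidence comes from one laboratory, and 2% may not be optimal, so follow trial inserts at your intended passage for at least three weeks before relying on the stock.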